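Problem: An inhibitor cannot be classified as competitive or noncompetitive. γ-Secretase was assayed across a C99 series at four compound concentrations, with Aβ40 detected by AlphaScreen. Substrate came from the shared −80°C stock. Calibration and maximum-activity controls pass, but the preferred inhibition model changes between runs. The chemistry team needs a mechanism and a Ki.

Possible cause: Choosing a mechanism requires trustworthy low-substrate rates. Stored C99 can make these erratic, particularly beyond a week, while saturation controls and synthetic standards still pass. Bead bridging by aggregates is suspected but unproven.

Remedy: Purify C99 and use it at once, running vehicle and all inhibitor concentrations together. Dilute the weakest reactions serially and read them against standards with equal C99. Confirm that dilution-corrected Aβ agrees within replicate error before comparing models or calculating Ki. Do not adjust the old Km values, because even the direction of their error is unknown.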